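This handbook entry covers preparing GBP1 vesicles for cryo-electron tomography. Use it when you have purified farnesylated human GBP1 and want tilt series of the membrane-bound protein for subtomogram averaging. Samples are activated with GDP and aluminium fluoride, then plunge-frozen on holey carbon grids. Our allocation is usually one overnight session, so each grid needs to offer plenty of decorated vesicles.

Most people would reach for Folch fraction I and freeze whatever pellets. That risks a night spent imaging naked membranes among free GBP1 discs and stacks.

1. Use brain polar lipid extract, or try Folch with 25% cholesterol. These favour membrane insertion of the farnesyl anchor over burial in polymers. Raising Folch's charge with phosphatidylserine or PI(4,5)P2 does not.
2. Incubate 10 µM protein and 0.5 mg/ml extruded liposomes with magnesium, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. GTP gives assemblies that are too short-lived.
3. Qualify each lipid lot, because laboratories do not all see the same preference. Require an activation-dependent FRET increase between Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE. Pellets cannot serve, since polymers sediment by themselves.
4. Screen against a grid made without liposomes, so that you recognise the 59 nm discs and striped stacks and exclude them from picking.
5. Collect where a FRET-positive sample shows a 28 nm layer tracking the bilayer, because together these identify a coat.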